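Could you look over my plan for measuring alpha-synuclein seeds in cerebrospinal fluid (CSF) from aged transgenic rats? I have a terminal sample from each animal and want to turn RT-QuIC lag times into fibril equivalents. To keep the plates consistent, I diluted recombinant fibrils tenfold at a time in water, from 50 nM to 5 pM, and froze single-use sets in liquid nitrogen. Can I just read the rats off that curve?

That curve could mislead you. Even one freeze can make water-diluted fibrils seed sooner, particularly the weakest, so your rats would read low. Further cycles increase the shift, whereas fibrils in CSF appear unchanged.

Freeze only concentrated aliquots, and dilute them into seed-negative rat CSF on the day. Because CSF can accelerate or suppress seeding, add an identical dose to water and to fluid from several control rats. Report quantities across animals as approximate, using that spread. These effects may differ in your system, so compare whole series after zero, one and five cycles in both diluents.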